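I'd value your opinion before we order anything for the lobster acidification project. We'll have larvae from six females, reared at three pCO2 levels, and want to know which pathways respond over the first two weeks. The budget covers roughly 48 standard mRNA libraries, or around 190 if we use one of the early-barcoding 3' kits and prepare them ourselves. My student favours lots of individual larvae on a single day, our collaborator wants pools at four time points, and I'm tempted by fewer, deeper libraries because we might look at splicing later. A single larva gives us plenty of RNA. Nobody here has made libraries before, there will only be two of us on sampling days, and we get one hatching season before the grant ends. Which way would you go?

I'd go with pools and standard libraries made by a facility: six females, three pCO2 levels and two time points, making 36 libraries. That leaves 12 for failures or follow-up. With one season and no library experience, I wouldn't risk the early-barcoding kit, where one failed tube can lose a whole plate, and 3' reads would largely rule out splicing.

Your replication comes from females and rearing vessels, so lots of larvae on one day adds less than it seems. Split each brood across all three treatments in separate vessels, with independent CO2 control or at least two header tanks per level. Pool five to ten larvae per sample, and include female in the model, allowing for repeated sampling of vessels. Stranded poly(A) libraries at about 30 million read pairs will cover pathways and a first look at splicing, and you can sequence them deeper later.

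Sample once early in stage I, after about 48 hours of exposure, and once near two weeks. Match larvae by stage and time since moult, because a developmental delay can easily masquerade as a CO2 response. Broods will probably hatch on different days, which spreads the work for two people. Keep the time of day and interval since feeding constant, and stock generously for cannibalism.

Freezing is cheap, so collect your collaborator's other two time points if you can manage it, and snap-freeze larvae individually so that pooling can wait. Practise the whole procedure through to extraction on the first spare hatchlings. Warn the facility that crustacean 28S rRNA often splits on heating, making good RNA score poorly.

If timing is the main question, get a quote for facility-made 3' libraries on all 72 pools. Your student's design is better only if variation among siblings is what you most want to understand.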